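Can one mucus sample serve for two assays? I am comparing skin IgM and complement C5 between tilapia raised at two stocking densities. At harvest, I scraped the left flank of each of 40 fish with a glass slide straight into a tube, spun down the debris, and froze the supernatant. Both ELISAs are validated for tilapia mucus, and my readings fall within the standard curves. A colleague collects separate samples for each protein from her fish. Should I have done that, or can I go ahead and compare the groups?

**Best answer:** Go ahead. Separate collections matter when mucus is soaked up with a wipe, gauze or cotton, because each material can retain different proteins. In that case, you would choose a material for each target by comparing split samples with a control containing no absorbent. You scraped directly into a tube, so there was no absorbent to retain anything, and your sample is already the kind used as that control. Read IgM and C5 from their standard curves, apply your dilution factors, and compare the densities as planned.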